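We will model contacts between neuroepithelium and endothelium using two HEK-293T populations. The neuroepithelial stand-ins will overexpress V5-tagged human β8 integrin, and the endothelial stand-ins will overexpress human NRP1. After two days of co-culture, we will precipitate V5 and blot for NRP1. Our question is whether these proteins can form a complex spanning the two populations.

A negative integrin-only mix will not be scored as same-cell-only binding. Neighbouring NRP1 becomes detectable when the integrin cells also express rat Nrp1, although the blots behind this are unquantified and endogenous behaviour is unknown.

We will therefore add that arm and probe specifically for human NRP1, normalizing to recovered integrin. Empty-vector neighbours will test cross-reaction, and combined separate lysates will test association after lysis. A band confined to the added arm will count as evidence for an intercellular complex requiring Nrp1 in the integrin cells, with protein or plasmid transfer acknowledged as possible.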